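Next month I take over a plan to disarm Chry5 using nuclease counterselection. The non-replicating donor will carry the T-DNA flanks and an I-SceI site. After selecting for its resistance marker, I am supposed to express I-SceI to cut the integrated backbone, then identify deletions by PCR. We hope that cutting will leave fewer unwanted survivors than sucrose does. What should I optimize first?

Integration comes before any tuning of the nuclease. The cut site reaches the target only through a first crossover, and suicide donors can give no detectable crossovers at the Chry5 T-DNA. My design changes the counterselection but still depends on that event.

I will test resistant colonies by junction PCR and induce cutting only in verified integrants. If none appear, I need a no-DNA plate to test selection and a replicating plasmid with the same resistance to test delivery. Any fault there gets fixed first.

The alternative that can recover this deletion is a replicating pVS1 donor lacking T-DNA borders. It carries sacB and a red chromoprotein on the backbone, with FRT-flanked spectinomycin resistance and GFP between 1-kb arms. After selection and an antibiotic-free overnight, I would plate on M9 with spectinomycin and 10% sucrose, keep green colonies without red, and confirm with primers outside both arms. Flp excision would leave one scar.

If the controls are good and the junctions stay negative, I will shelve the nuclease work and build that donor.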